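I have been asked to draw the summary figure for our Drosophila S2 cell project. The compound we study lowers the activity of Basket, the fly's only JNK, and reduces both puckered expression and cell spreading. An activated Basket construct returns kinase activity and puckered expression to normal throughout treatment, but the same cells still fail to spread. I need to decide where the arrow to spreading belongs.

A partial rescue can mislead when a treatment suppresses several related kinases and the construct replaces just one, because the missing output may belong to a relative that is still off. That would call for separate isoform knockdowns. Here, though, Basket is the only JNK, so restoring it restores the whole family, and puckered shows that the construct works in these cells.

I will read the result in the ordinary way. Puckered goes below Basket, and spreading gets a separate arrow from the compound, with its mediator marked as unknown.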